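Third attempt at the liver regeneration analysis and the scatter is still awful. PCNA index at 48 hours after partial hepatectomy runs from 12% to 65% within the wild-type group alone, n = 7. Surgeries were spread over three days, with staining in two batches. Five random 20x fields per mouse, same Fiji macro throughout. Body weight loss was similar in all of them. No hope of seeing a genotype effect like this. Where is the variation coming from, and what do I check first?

My best bet is the staining batches. PCNA is present at low levels in many nuclei outside S phase, so small changes in retrieval or DAB push large numbers across a fixed threshold. First plot all seven values by staining batch, surgery day and time of surgery. Then count the highest and lowest mice by eye, blinded. If the gap shrinks, the macro is contributing. If values split by batch, restain everything together, preferably for Ki-67.

Next comes timing. Mouse hepatocyte DNA synthesis peaks sharply at about 36 to 48 hours, and entry into mitosis is circadian, so a few hours matter. Similar weight loss doesn't exclude this or uneven resections. Check actual harvest intervals, resected lobe weights and an H&E for necrosis. Mitotic counts that track PCNA would point to real differences between mice.

Sampling is third, because proliferation is zonal and five fields can favour periportal or pericentral areas. Score 15 to 20 fields, or the whole section, from the same lobe, excluding small non-parenchymal nuclei.

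If the spread survives restaining and recounting, the next cohort needs a fixed morning surgery window, genotypes balanced across days, uniform 24-hour fixation and BrdU (50 to 100 mg/kg intraperitoneally) two hours before harvest. Include a 36 or 40 hour group to catch a shifted peak.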